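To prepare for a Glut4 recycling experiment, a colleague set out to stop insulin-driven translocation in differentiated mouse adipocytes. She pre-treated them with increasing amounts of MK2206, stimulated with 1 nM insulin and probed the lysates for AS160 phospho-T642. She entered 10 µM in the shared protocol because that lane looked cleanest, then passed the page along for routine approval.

**Review:** This is probably about ten times more drug than needed. Translocation can stop completely while the T642 band remains prominent, so the cleanest lane is the wrong criterion. Repeat the series measuring surface HA-Glut4-GFP, with and without insulin. Adopt the smallest dose that cuts insulin's increment to within a preset 5–10% of the vehicle increment. Then show that MK2206-resistant Akt2-W80A restores the response there, bearing in mind that resistance is established only up to 1 µM. Reports from other groups vary, so compare both readouts in our line.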